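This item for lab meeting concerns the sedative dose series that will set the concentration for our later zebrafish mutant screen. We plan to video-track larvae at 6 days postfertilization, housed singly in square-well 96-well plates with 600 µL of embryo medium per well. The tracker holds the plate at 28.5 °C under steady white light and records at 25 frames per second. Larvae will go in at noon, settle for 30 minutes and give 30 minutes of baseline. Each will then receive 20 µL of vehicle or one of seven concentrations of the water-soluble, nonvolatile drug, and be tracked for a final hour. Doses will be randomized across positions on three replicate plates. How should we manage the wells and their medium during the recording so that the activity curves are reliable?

The main choice is whether we leave the wells alone or need to cover, top up or refresh them. The larvae are in the plate for 30 plus 30 plus 60 minutes, or two hours, so we should judge each worry over that span.

Evaporation could concentrate the drug, particularly at the edges. But two hours at 28.5 °C should remove only a small fraction of 600 µL, and randomized positions keep any edge effect from tracking dose. A lid or seal could fog the image and would have to come off for dosing.

Could oxygen or waste become limiting and mimic sedation? That is very unlikely with one small larva in this volume and an open surface. Six-day-old larvae also need no food during such a short session.

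We shouldn't need to replenish the drug either. It is water-soluble and nonvolatile, so there is little reason to expect it to precipitate or escape into neighboring wells. Exchanging medium would startle the larvae and disturb the very activity we are measuring.

The addition itself will probably cause a brief burst of swimming, but vehicle wells get the same disturbance. It brings each well to 600 plus 20, or 620 µL, so the dosing solutions need to be 620 divided by 20, or 31 times the final concentration. Steady light and temperature, together with the vehicle curve, take care of ordinary drift through the early afternoon.

So we should use the usual approach: fill the wells evenly, leave the plate uncovered in the tracker, add the 20 µL gently after baseline, and otherwise leave the medium untouched. I expect a short dosing transient followed by a dose-dependent fall in activity if the range is right, and I am confident that the medium will not limit the reliability of those curves.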